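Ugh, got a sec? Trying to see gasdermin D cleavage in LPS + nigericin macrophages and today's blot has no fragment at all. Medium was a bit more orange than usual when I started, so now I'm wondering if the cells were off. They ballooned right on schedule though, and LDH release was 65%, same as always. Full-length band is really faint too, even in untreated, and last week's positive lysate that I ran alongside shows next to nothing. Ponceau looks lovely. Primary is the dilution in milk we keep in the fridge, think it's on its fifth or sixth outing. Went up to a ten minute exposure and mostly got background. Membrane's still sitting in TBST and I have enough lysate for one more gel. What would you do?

I'd reprobe that membrane with fresh primary, because your reused dilution has almost certainly gone off. The weak positive control and full-length band point to detection, and the Ponceau says transfer worked. With normal ballooning and LDH, I wouldn't worry about the orange medium.

1. Wash the membrane in TBST and reblock for 30 minutes. There's no need to strip it.
2. Dilute primary from the stock at your usual concentration and incubate overnight at 4 °C.
3. Wash three times for ten minutes, add freshly diluted secondary for an hour, wash again and develop with fresh ECL. Keep azide out of the secondary, since it inhibits HRP.
4. Look for full-length protein near 53 kDa and the fragment near 31 kDa, starting with last week's positive lane.

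While you wait, add a little diluted secondary to some ECL and image it. If it doesn't light up, replace those reagents before tomorrow.

If the blot stays faint and that test passes, try another vial of primary known to detect the fragment. Save the remaining lysate until the control works. If the control recovers but today's treated lane still lacks the fragment, use your last gel and include precipitated supernatant if you kept any, since lysed cells lose protein into the medium.

From now on, make primary in milk fresh, as it keeps poorly.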